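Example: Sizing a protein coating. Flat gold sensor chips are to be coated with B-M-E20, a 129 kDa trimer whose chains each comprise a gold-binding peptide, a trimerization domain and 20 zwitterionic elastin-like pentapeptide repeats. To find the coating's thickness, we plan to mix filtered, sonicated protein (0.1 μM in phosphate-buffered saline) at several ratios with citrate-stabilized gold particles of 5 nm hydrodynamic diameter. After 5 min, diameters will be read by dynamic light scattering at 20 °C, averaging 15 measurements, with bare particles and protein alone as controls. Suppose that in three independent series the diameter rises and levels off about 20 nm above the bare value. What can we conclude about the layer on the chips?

The obvious reading is that the protein saturates the gold and forms a shell. The diameter includes that shell twice, so a 20 nm increase implies a layer about 10 nm thick, which we might then assign to the chips.

That last step requires the protein to attach and pack similarly on both surfaces. This is reasonable when a particle is much larger than the molecule, because its surface is then locally almost flat. Here, however, even a compact 129 kDa protein would be roughly 7 nm across, and the disordered elastin-like arms make this one larger still. The protein is bigger than the particle it is supposed to coat.

A 5 nm sphere offers at most about 80 nm² of surface, probably enough for only a few trimers. Their three binding peptides meet sharply curved gold, and their arms can spread into a volume that widens rapidly with distance. On a chip, closely packed neighbours could force those arms to stretch outward, whereas sparse coverage could let the molecules tilt or lie down. A trimer might also bridge particles, producing small clusters that contribute disproportionately to scattering. The controls help distinguish complexes from free components, and the repeats establish reproducibility, but neither shows that the geometry matches a flat film.

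What holds is that the protein associates with the gold particles and forms complexes about 25 nm in hydrodynamic diameter. The 10 nm figure is plausible as a molecular dimension, but it does not establish the thickness on the chips. For that, measure a coated chip in buffer, for example by low-force atomic force microscopy across a scratch in the protein layer, or by quartz crystal microbalance with dissipation on a similarly prepared gold surface.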